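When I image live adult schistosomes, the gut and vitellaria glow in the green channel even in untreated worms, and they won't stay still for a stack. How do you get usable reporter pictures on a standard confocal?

Immobilise the worms first, then separate the reporter from the glow by its spectrum. That autofluorescence is normal, and it is much broader than GFP emission.

- For movement, try about 0.25% tricaine in buffered, phenol-red-free medium for 10 to 15 minutes, adjusting on spare worms and checking recovery. Mount in a glass-bottomed dish under a coverslip on grease spacers, pressing just enough to hold them. Add 1 to 1.5% low-melting agarose if they still creep.
- For GFP, excite at 488 nm and collect about 500 to 530 nm, with a simultaneous 560 to 620 nm background channel. Real GFP is strong mainly in the first, whereas autofluorescence appears in both. Use spectral unmixing if available.
- Keep stacks short, using 512 by 512 pixels, bidirectional scanning, no averaging and 2 to 3 µm steps at 20x. Opening the pinhole to 1.5 Airy units helps dim signal.

Image untreated worms of the same sex at identical settings. Males are the easiest starting point because they lack vitellaria, and two or three days without red cells helps empty the gut.

If the signal is still buried, fix in 4% formaldehyde, permeabilise and use anti-GFP with a far-red secondary. For experiments that must stay live, consider a red or far-red reporter, checking untreated worms in that channel first.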